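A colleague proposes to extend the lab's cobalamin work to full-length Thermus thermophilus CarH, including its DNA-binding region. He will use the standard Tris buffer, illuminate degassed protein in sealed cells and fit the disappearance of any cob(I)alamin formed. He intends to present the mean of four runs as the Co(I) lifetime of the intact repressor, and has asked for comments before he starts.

Four runs in one solution cannot show how much of the lifetime is due to that solution. The isolated B12-binding domain and its H132A variant both keep Co(I) longer in phosphate than in Tris under anaerobic conditions. Whether the intact repressor does so is unknown, so neither buffer should be adopted on trust.

He should split one preparation and exchange it fully into Tris and phosphate, with equal pH, ionic strength, temperature, degassing and light exposure. Replicate sealed cells should be read at 388 nm for Co(I) and 475 nm for Co(II).

If the half-lives separate consistently, the buffer has an influence, though its cause remains unidentified, and he should adopt the one with slower decay. If they coincide, he should examine his seals and degassing in case oxygen is obscuring a difference. Continued agreement would not exclude an effect of both buffers, but would justify staying with Tris. I recommend proceeding with this comparison added, and listing buffer, concentration, pH and temperature with each lifetime.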